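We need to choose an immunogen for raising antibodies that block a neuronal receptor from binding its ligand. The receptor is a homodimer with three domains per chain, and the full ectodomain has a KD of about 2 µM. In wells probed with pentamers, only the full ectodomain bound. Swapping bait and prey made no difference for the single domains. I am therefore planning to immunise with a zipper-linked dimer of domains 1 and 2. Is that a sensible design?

Your immunogen depends on where the ligand binds, and those wells have excluded nothing. Isolated domains from homodimers can look inactive with pentamers while binding normally by surface plasmon resonance (SPR). The evidence for this is limited, so check your own three before ordering anything. Immobilise each through biotin, matching molar loading to the full ectodomain and a tag-only reference. Flow monomeric ligand, straight from gel filtration, at 0.2 to 20 µM. If one domain's reference-subtracted response saturates with a KD near 2 µM, make it your leading immunogen. Consider zippers only if none binds.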